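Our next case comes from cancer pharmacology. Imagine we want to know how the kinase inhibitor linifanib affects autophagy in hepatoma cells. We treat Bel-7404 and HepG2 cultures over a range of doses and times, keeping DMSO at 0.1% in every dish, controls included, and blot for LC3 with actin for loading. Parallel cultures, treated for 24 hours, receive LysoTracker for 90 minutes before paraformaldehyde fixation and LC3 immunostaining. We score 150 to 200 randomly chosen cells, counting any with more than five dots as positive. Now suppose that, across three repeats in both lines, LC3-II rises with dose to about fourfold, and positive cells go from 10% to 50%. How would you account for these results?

Your blot and imaging agree that LC3-bearing membranes accumulate, and matched DMSO rules out the solvent as the cause. Their abundance reflects both formation and removal, so the main question is whether linifanib could be blocking lysosomal degradation. A strong block over 24 hours could produce a fourfold rise, and the size of the effect alone cannot exclude it.

The chemistry makes that less likely, however. Kinase inhibitors that impair lysosomes are typically lipophilic amines, basic enough to become protonated and trapped in acidic compartments. Linifanib is an aminoindazole diaryl urea without a strongly basic side chain, so it should remain largely neutral at lysosomal pH. A block by another route is possible, but nothing here points to one. Meanwhile, inhibiting PDGF and VEGF family receptors offers a direct route to induction, because reduced Akt and ERK signalling lowers mTOR activity and releases its restraint on autophagy.

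Your LysoTracker channel provides a useful check. Preserved acidic compartments overlapping with LC3 dots would argue against lost acidification or failed fusion, although fixation can weaken the signal and overlap does not measure degradation.

I would read these results as dose-dependent autophagosome accumulation in both lines, most likely because linifanib induces autophagy through reduced growth factor and mTOR signalling. Before describing it as demonstrated increased flux, add a saturating dose of bafilomycin A1 for the last two to four hours. I expect linifanib plus bafilomycin to give more LC3-II than bafilomycin alone, with p62 probably falling under linifanib by itself.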